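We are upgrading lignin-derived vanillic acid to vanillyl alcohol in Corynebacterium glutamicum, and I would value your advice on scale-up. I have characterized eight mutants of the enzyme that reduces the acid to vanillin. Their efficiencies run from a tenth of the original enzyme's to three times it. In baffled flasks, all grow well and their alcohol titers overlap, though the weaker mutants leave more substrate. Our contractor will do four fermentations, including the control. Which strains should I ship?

Ship a set that spans the activity range, and make sure it includes your slowest mutant. It has already shown that it can sustain flask titer.

To place the mutants, compute v = kcat × S/(Km + S) for each at low, middle and high estimates of intracellular vanillic acid, S. Normalize to the original enzyme and compare the order with your efficiencies. Send the control, the slowest mutant, the nominally best producer, and whichever best fills the largest remaining gap. Since titers overlap, swap that producer for a fast mutant if your choices cluster.

Sending only fast enzymes assumes that vanillin removal will keep up when flux rises in the fermenter. If it does not, vanillin can inhibit the cells or cycle back to acid at the expense of ATP and NADPH. Unused substrate can then come from excessive speed.

Request alcohol, acid, vanillin and biomass time courses. A slow winner is only a thinly documented possibility, so check any apparent overload by weakening expression. Repeat the best run and test fed-batch before designing more mutants.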